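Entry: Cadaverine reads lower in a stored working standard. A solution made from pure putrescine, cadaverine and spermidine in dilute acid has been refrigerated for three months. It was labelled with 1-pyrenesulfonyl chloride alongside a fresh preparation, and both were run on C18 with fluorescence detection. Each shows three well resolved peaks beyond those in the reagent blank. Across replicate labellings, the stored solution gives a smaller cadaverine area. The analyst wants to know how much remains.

Integrate the single cadaverine peak and calculate as usual. Within the linear range, the remaining concentration is the fresh concentration multiplied by the stored area divided by the fresh area.

Searching for extra peaks and adding them together matters when this reagent labels histamine, which can give three fluorescent products, one eluting just behind cadaverine. These solutions contain only linear amines, each of which gives one product, so three peaks account for everything. Report the lower concentration, and replace the stored standard if it falls outside your tolerance.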